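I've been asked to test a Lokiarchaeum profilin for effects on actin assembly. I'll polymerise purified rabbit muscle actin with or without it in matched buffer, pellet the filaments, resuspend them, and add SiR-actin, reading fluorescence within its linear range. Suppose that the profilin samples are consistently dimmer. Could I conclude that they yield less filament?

The obvious objection is that the probe stabilises filaments, but it arrives after the unassembled actin has been removed. What catches my eye is a eukaryotic stain in an archaeal project, with dimness taken to mean scarcity. Unfamiliar variants can escape detection, as when the normally orange symbiont Richelia fluoresces red and its diatom hosts are logged as empty. Living Lokiarchaeum ossiferum barely stains with SiR-actin, probably because its own actin binds the probe poorly.

That trouble needs a divergent actin, or perhaps a cell envelope to keep the dye out. My tubes have neither. Only the profilin is archaeal, and every filament is the same rabbit protein. I'll run the assay as planned and report lower fluorescence as less pelletable filament in the presence of profilin.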